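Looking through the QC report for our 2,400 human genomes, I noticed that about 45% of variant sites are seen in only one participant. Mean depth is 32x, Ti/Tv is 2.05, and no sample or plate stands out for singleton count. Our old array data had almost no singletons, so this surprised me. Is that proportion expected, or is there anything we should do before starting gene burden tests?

Yes, that's expected. In a few thousand deeply sequenced human genomes, roughly 40 to 50% of variant sites are typically singletons, because recent population growth has left us with a great many very rare variants. Arrays mostly probe variants already known to be common, which is why you hardly saw any before. A Ti/Tv of 2.05 is right for whole genomes, 32x is ample for calling heterozygotes, and the even counts across samples and plates are reassuring.

Go ahead with the burden tests and keep the singletons in, since they include many of the most damaging alleles. If your pipeline hasn't already applied them, the usual filters are PASS sites, genotype quality of at least 20, depth of at least 10, heterozygous allele balance of about 0.2 to 0.8, and call rate above 95%. Make sure no minor allele frequency or count filter has carried over from the array scripts, as that would silently remove the variants you want.

I'd use one mask for high-confidence loss-of-function variants and another adding predicted damaging missense variants, with frequency cutoffs of 1% and 0.1%. REGENIE or SAIGE-GENE+ will handle relatedness and case-control imbalance, with age, sex and ancestry PCs as covariates. Use a threshold of about 2.5 × 10⁻⁶ after combining masks into one p-value per gene. With 2,400 people, many genes will have only a few carriers, so report carrier counts beside each result.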